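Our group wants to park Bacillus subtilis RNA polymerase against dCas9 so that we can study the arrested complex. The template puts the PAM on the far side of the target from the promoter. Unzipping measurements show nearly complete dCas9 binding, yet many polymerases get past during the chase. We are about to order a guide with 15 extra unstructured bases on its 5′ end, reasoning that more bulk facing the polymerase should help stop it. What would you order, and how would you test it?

I would order an extension that pairs, because your loose one is likely to increase the leak. With E. coli polymerase, an approach from this side closes the DNA bubble and pushes the guide off from its 5′ end. Unpaired bases there weaken the barrier, probably by helping the RNA lift away. Adding more dCas9 beforehand will not prevent this.

Extend the guide with a six- or seven-nucleotide inverted repeat, complementary to the PAM-distal end of the displaced DNA strand, so that it bridges the bubble. Also order an unmodified guide and one with an equally long noncomplementary tail. You need both controls, because the tail evidence is slight and you cannot assume it carries over to your polymerase.

Before transcribing, check that the bridging guide abolishes the PAM-distal force dip in most unzipping traces. Then stall, bind, wash, chase and quench under identical conditions in several chambers. Correct for unoccupied templates, inactive polymerase and each guide's spontaneous loss. Count eviction followed by stalling separately from read-through, and choose the guide that leaves the most polymerases stopped against retained dCas9.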